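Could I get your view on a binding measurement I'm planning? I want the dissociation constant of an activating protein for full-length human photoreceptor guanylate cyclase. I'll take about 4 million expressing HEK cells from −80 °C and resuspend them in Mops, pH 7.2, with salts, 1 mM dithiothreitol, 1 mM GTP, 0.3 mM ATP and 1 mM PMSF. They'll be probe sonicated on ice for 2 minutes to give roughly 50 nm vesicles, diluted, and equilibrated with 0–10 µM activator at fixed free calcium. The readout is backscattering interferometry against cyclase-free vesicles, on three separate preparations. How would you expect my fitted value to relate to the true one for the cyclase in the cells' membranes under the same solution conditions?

Sonication is the step most likely to separate your preparation from the native membrane, because heating and cavitation can damage proteins. However, the cyclase remains in its own bilayer, and brief sonication on ice with reductant and protease inhibitor is a normal way to prepare active membrane enzymes. Molecules that lose binding altogether, or whose cytoplasmic domains end up facing the vesicle interior, reduce the amplitude without moving the midpoint. To shift the dissociation constant, much of the population would have to survive with an altered but still functional site. That is possible, but unlikely if you pulse the probe and keep the sample cold.

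Ligand depletion could make the fitted value too high. At a typical dilution of tens of micrograms of protein per milliliter, though, I would roughly estimate a few nanomolar cyclase, far below the high-nanomolar to micromolar affinity your titration is designed for. The accompanying lipid should also sequester little activator, and the cyclase-free reference subtracts its background signal.

The enzyme can also turn over GTP while you wait, provided your salts include magnesium. At a rough 1–10 nmol per minute per milligram and 25 µg/mL protein, it would consume about 2–15 µM per hour. That is around one percent or less of the supply, so the solution conditions should remain essentially as you set them.

I would expect your fitted value to approximate the true membrane value under those conditions, plausibly within about twofold, with no strong reason to predict a bias in either direction. This assumes the curve approaches a plateau, which needs a dissociation constant of about 2 µM or less with your range. Comparing the activator's half-maximal concentration for cGMP production in sonicated and gently lysed membranes would be a simple confirmation, but I would proceed as planned.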